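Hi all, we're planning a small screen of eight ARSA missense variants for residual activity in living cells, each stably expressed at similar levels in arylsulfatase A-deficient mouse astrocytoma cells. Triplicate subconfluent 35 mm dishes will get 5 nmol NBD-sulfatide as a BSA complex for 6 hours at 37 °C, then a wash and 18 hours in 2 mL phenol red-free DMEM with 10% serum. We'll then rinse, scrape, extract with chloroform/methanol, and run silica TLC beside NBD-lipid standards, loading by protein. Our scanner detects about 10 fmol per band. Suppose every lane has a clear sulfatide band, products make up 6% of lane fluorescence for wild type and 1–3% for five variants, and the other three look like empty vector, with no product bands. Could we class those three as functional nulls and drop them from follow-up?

The labelled sulfatide first has to enter the cells and reach lysosomes. A clear band in every lane shows that it associated with the cells, and wild-type products show that some reaches the enzyme in this background. Expression is similar, so I can set that aside. Serum could supply some arylsulfatase, but the blank empty-vector lanes argue against meaningful rescue.

Cleavage then gives NBD-galactosylceramide, which can become NBD-ceramide and then labelled sphingomyelin or glucosylceramide. Counting all product bands covers those conversions, provided the products stay in the cells. I can't assume they do. NBD lipids, particularly short-chain ones, leave membranes much more readily than natural lipids, and any reaching the surface can be taken up by albumin and lipoproteins. Here they have 18 hours in 2 mL of medium with 10% serum, which is then discarded. The 6% for wild type describes only what was retained, and could be a small part of what was made.

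Would that loss simply affect all variants alike? It might preserve their ranking, but a null call depends on a detection threshold. With positive variants already down at 1%, a somewhat weaker one could make real product and retain too little to show. The 10 fmol sensitivity is reassuring about what reaches the plate, but it cannot bound what went out with the medium. Extraction and loading by protein concern me less, since the same handling recovers visible products from the other lanes.

I would not class the three as nulls or drop them on this result. I'm confident of that, although they may still prove inactive. I would save the chase medium, extract it alongside the cells, and compare total products from both fractions with empty vector treated identically, which also controls for breakdown in serum. Only variants that still match empty vector would be dropped, recorded as having no detectable activity.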